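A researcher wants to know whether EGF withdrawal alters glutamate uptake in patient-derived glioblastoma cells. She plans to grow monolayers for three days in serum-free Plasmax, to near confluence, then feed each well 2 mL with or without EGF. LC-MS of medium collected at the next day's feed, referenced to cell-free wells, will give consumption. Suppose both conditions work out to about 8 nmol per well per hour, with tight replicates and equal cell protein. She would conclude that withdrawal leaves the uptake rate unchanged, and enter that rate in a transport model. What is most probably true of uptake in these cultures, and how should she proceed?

The cell-free wells should account for evaporation and spontaneous chemical changes, and equal protein makes a difference in cell mass an unlikely confounder. The medium, though, also sets how much glutamate there is to consume. Plasmax mimics plasma and contains roughly 100 µM, so 2 mL supplies about 200 nmol. Consumption of 8 nmol per hour for 24 hours comes to 192 nmol, which is essentially all of it.

That changes what the agreement means. A culture that emptied its well in six hours and one that took eighteen would give the same daily average. The replicates would also be tight, because they would mainly reflect how accurately she dispensed the medium.

Could glutamate release rescue the interpretation? Glioblastoma cells can export it in exchange for cystine, but that would only put gross uptake further above the measured net value. Residual or autocrine EGF signaling could make the two rates truly similar, but an exhausted well would look the same either way.

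So I think it very likely that both cultures have drawn glutamate down to a low floor before collection. Their initial uptake probably exceeds 8 nmol per hour, perhaps severalfold, and the effect of EGF withdrawal remains unknown. She should treat that number as a lower bound and keep it out of the model as a rate.

I would have her run a short time course after the intended withdrawal period, giving fresh medium and taking small samples at zero, 30 minutes, and one, two and four hours. She should inspect absolute concentrations and fit only the interval before roughly a fifth of the glutamate disappears, accounting for the volume removed. Those initial slopes, normalized to protein, will give her the EGF comparison and the net uptake rate for the model.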